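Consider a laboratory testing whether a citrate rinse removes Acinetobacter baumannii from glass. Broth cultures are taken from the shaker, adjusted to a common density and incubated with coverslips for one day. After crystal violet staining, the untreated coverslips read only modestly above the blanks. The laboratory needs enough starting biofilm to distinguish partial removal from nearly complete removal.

For a heavy film, grow the starter without agitation. Cells retain the effects of their earlier culture conditions after dilution, and those grown at rest deposit much more biofilm over the next day. Equal optical densities therefore do not make equivalent inocula. Quorum sensing is the likely, but unproven, explanation.

Inoculate low-salt LB from a fresh colony and let it stand for about 24 hours at 37°C, using a consistent vessel and volume. Mix, measure OD600 and dilute at once to 0.05, with no shaken passage between. Incubate 18 mm coverslips upright in 3 mL per well of a 12-well plate for 24 hours at 37°C. Apply the rinse, dry, and stain with 0.04% crystal violet for 20 minutes. Wash, extract in 33% acetic acid and read at 600 nm.

The amount gained must be established for each strain. Use at least three independent, age-matched starters per condition, and divide the static signal by the shaken signal after subtracting blanks. More biomass does not necessarily mean firmer attachment, so include a water-rinsed control.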